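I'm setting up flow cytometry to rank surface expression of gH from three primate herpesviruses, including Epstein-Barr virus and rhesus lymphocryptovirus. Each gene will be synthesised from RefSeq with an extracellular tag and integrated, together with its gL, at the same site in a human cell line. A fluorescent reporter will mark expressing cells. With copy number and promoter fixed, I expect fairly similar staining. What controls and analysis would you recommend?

Your most important control comes before ordering: verify the protein sequences independently. A fixed integration site cannot compensate for a faulty design. In the original rhesus RefSeq, a probable assembly error near gH residue 614 adds one residue and changes several others, including a cysteine. The protein remains full length but expresses very poorly, so dim staining could masquerade as a species trait.

1. Find a separately sequenced genome for each virus, ideally of the same strain, making sure it is not simply RefSeq's source submission.
2. Align both versions with related gH proteins and review every mismatch, however high the identity.
3. Order the versions backed by independent reads and conservation. For rhesus gH, use the long-read version and include the original as a control.
4. Stain all lines together, including untagged cells. Gate on live, single cells with comparable reporter levels, and compare background-subtracted median fluorescence within the detector's linear range.

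The size of the effect on surface staining is uncertain, so measure it with your rhesus pair. Rank species using only validated sequences, which may still express unequally.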